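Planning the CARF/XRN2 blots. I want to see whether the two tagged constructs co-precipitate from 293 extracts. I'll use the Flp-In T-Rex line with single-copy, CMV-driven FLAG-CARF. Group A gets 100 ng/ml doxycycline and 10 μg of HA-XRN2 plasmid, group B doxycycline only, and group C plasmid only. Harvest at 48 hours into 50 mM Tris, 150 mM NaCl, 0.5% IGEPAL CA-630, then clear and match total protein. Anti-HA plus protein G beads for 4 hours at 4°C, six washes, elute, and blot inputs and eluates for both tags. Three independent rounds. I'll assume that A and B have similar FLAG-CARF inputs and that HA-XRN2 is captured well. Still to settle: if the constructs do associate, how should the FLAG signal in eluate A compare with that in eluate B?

Anti-HA captures HA-XRN2, so FLAG-CARF can reach eluate A either with that bait or by sticking to beads and antibody. Group B supplies similar FLAG-CARF without bait and therefore measures the sticking alone. Background would have to approach the specific recovery to obscure the comparison, which is unlikely for a reasonably stable complex after six detergent washes.

Overexpression deserves consideration, because a single CMV-driven copy can exceed native CARF levels, and transfected XRN2 will be abundant. This could favour an association that is rare between the endogenous proteins. However, the question concerns the tagged constructs in these extracts, so even a large effect would limit extrapolation without changing the prediction. Likewise, bridging by RNA or another protein would matter only to a claim of direct contact.

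If the constructs associate, eluate A should show a clearly stronger FLAG-CARF band than eluate B, which should be blank or faint, in all three rounds. The ratio cannot be predicted, and recovery may be a small fraction of input. HA-XRN2 should appear in eluates A and C. Eluate C should have little or no FLAG signal, although leaky uninduced expression could produce a trace.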